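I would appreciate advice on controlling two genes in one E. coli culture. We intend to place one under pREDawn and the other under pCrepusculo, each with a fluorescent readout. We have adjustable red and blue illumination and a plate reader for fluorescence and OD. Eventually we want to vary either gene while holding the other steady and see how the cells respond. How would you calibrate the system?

The usual approach is to calibrate each circuit against its own color, which misses any effect of one color on the other channel. With this pair, the blue circuit's reporter is lower per OD without red light than with it. You could therefore attribute an effect to the wrong gene. This is known for YPet on pREDawn and DsRed on pCrepusculo in CmpX13, and needs checking with other strains or outputs.

The cause hasn't been settled. The λ cI repressor in pREDawn's inverter, highest without red by design, might suppress the partner. Alternatively, strong output under red might raise the partner's signal by altering growth or plasmid copy number. My advice is the same either way.

1. Use inverter-free pREDusk with pCrepusculo. Plan for red to turn expression off and for a maximum about sevenfold lower.

2. Limit blue to moderate intensities, as very strong blue may trigger either red circuit.

3. Measure both reporters per OD over a grid of red and blue, from zero to your working maxima. Pulse 624 nm and 463 nm together, 20 seconds on and 180 seconds off. Each reporter should respond only to its own color. The grid reveals crosstalk without identifying its cause.

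4. If you require pREDawn, run the grid in triplicate, including about 8 µW/cm² of time-averaged red for full activation. Use the pair if it passes.

5. If red shifts the partner, repeat with empty pREDawn-MCS and, separately, empty pREDusk-MCS. If neither shows the shift, try reducing pREDawn's output and retest. If only empty pREDawn shows it, the inverter is implicated, though not necessarily cI itself, so change to pREDusk. If both show it, suspect the illumination or their shared sensor.

Since you need to hold one gene steady while varying the other, choose pREDusk.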